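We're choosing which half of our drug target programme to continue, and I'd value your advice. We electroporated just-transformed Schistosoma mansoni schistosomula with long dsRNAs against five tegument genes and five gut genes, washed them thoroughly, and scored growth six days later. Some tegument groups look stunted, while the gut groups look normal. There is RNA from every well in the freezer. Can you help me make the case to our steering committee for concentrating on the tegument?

The natural first move is to rank the genes by growth defect, but your handling could have produced that ranking. With dsRNA removed after the pulse, tegument transcripts typically drop by half and gut transcripts by no more than about 15%. Worms of this age are silenced chiefly by dsRNA that stays in their medium, probably through early ingestion. Your gut candidates may never have been tested.

Start with qPCR on the frozen RNA, using primers outside each dsRNA. Then repeat the panel unpulsed, keeping about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Both groups of transcripts should fall by over 75%.

This pattern is not consistent across laboratories, so include your original treatment for one gene per tissue, with irrelevant-dsRNA controls for both procedures.

Compare growth only among targets with confirmed, similar knockdown, and measure protein activity where possible, since well-silenced worms can look healthy. Ask the committee to defer its choice until then.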